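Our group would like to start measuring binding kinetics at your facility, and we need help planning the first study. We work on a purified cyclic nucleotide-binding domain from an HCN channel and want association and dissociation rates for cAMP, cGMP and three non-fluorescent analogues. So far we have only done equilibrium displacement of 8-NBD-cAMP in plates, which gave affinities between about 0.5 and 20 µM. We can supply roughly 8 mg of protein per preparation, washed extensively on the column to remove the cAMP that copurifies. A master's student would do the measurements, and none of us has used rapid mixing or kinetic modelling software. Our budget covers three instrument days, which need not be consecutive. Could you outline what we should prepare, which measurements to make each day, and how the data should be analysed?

Use stopped-flow to measure 8-NBD-cAMP kinetics, then obtain the five unlabelled ligands' rates by competition. Space the days a week or two apart.

Bring one gel-filtered preparation, about 1 µmol of probe, 10 mM ligand stocks and one batch of buffer. Check for residual cAMP by A260/A280 or HPLC of a denatured sample, since it can survive washing. Have the student practise on simulated data in DynaFit or KinTek Explorer.

On day one, after training, mix about 0.2 µM protein with 1 to 10 µM probe (final concentrations) at 20 °C. Excite near 470 nm with a 515 nm long-pass emission filter, average five shots, and record protein-free blanks. Measure probe dissociation by chasing with 1 mM cAMP.

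On day two, mix protein with 2 µM probe plus cAMP or cGMP at five concentrations spanning 0.3 to 30 times Kd, then scout the analogues. Use day three to finish them and repeat key series with a second preparation.

Fit the traces globally to a competition model with the probe rates constrained, adding a conformational step only if the residuals require it. Compare each off/on ratio with your plate affinity, corrected for probe competition. Weak ligands may equilibrate too quickly to resolve. If so, try 10 °C, remeasuring the probe there, or report Kd with lower limits on the rates.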